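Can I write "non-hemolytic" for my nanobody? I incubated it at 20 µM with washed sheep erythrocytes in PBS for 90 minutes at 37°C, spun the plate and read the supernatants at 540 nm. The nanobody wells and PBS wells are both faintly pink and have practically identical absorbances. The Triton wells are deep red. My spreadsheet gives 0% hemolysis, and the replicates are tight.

Subtracting PBS is customary, but it assumes that your nanobody wells have the same background. Washed cells can lyse in plain buffer, while protein can protect them, so your nanobody could be replacing background lysis with its own. Matching PBS therefore does not prove inactivity.

Rerun with 20 µM bovine serum albumin (BSA) in the same buffer, plus a mass-matched control because nanobodies are much smaller. From the absorbances, calculate percent hemolysis as 100 × (nanobody − BSA) / (Triton − BSA). List PBS separately, and hold off on "non-hemolytic" until then.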